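Dear student,

Anyone studying mitochondrial import would expect an unfolded protein to slip in more easily. Yet precipitating it and unfolding it in urea can reduce import when its targeting sequence is strong, probably by removing helpers picked up from the cell extract. Other proteins benefit from the identical treatment.

Structural biologists meet something similar when a cross-linked complex runs as halves on a native gel, though it is intact in solution. Possibly the run pulls apart a weakened interface. Both procedures seem to disturb fragile associations, and the damage is easily blamed on the sample. This brings me to your plan.

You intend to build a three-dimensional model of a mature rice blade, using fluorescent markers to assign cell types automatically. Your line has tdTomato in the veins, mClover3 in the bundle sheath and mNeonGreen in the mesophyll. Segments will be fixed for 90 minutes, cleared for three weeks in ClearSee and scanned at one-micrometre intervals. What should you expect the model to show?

Your markers must also endure a treatment applied for another purpose, and they need not endure it equally. ClearSee stands where the urea treatment and the gel stood, though we do not know that the mechanisms match. Expect good red veins surrounded by weak or missing green. Your software would leave real cells unassigned and underestimate both green tissues.

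Which marker survives has to be learned protein by protein, since colour is no guide. In rice blades, your 90 minutes preserves tdTomato, but mClover3 needs scraping and three hours, and mNeonGreen is not adequately saved by scraping or even overnight fixation.

The biochemists can skip their troublesome step, but if your model needs clearing, replace mNeonGreen with mTurquoise2. Then scrape the upper face two or three times, sparing the cells you want, and fix for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. Cycle the vacuum five times initially and every 15 minutes afterwards, and compare each channel in live and cleared pieces before building the model.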